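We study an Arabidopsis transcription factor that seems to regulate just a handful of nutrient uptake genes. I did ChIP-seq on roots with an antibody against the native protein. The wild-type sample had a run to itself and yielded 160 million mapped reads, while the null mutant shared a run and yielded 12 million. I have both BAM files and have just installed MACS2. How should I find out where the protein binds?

Build your list from several random portions of the wild-type library. With a thirteenfold excess over the control and so few sites, relying on MACS2's own scaling can lose about half the peaks.

1. Before deduplication, make five subsets of 16 million reads with `samtools view -b -s 1.1`, changing the leading seed each time.
2. Call each against the mutant at q = 0.05. Also call the whole library, and set that result aside if it has fewer peaks. The effect is documented for only one factor in an old MACS2 version, so this checks whether it applies to your roots.
3. Obtain the fragment length, L, by cross-correlation and rerun the subsets with `-p 0.001 --scale-to large --nomodel --extsize L`.
4. Retain peaks consistently passing an irreproducible discovery rate of 0.01 across all pairs. Agreement with the default subset calls suggests that strict thresholds are hiding little. If they differ, vary the subset depth.
5. Examine tracks at related uptake genes, noting weak sites separately, and verify binding in independently grown plants, because subsets share artifacts.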